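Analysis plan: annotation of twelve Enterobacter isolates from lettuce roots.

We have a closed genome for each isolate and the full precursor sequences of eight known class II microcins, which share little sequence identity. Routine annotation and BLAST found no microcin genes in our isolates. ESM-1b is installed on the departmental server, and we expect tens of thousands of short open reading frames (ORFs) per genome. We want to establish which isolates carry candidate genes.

We will extract ORFs of 30–150 residues from all six frames, embed ORFs and queries, and average over residues.

The key decision is to leave the vectors unnormalized and rank by ascending Manhattan distance, d = Σ|qᵢ − xᵢ|, for query q and ORF x. Cosine can miss a real microcin with every query at this scale, possibly because it discards vector length. Euclidean distance is an acceptable substitute, unless the vectors are scaled to unit length, which reproduces the cosine ranking.

Evidence for this choice is limited and results across laboratories are mixed. We will therefore first require known microcins to retrieve one another within the top five against a whole genome, excluding self-matches.

We will plot each query's 50 smallest distances and prioritize ORFs ranking in the top two for several queries, with a gap behind them. Because false positives are expected, we will inspect candidates for double-glycine-type leaders and neighboring export genes.

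An isolate will be reported as "not detected" only after the control passes and we have searched separately for the peptidase-containing ABC exporter.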